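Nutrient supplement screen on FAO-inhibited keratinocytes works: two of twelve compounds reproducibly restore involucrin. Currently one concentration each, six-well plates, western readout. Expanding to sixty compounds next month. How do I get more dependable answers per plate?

I'd move to a 96-well in-cell western for involucrin, normalised to a DNA or total cell stain, and spend the extra wells on doses and replicates. A single concentration misses compounds that are inactive or toxic at that dose.

Run three concentrations spanning roughly a hundredfold, in duplicate. Using the inner sixty wells, with PBS around the edge, gives eight compounds and twelve controls per plate, so eight plates cover the screen. Scatter four wells each of vehicle, inhibitor alone and inhibitor plus your best hit, and express results as percent rescue within each plate.

First, check that the antibody works on fixed cells, including a secondary-only control, and run a pilot with both known hits. Aim for a Z-prime near 0.5 or better. Keep seeding density, calcium, passage and solvent constant, since confluence and calcium both induce involucrin, and flag wells that lose more than about a fifth of their cells.

If you have an automated microscope, immunofluorescence is even better because it gives the fraction of positive cells. If the antibody stains poorly, use qPCR.

Confirm hits with a full dose response in two more donors or independent cultures, then your western plus keratin 10 or loricrin. Include each hit without inhibitor to separate rescue from a general push towards differentiation.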